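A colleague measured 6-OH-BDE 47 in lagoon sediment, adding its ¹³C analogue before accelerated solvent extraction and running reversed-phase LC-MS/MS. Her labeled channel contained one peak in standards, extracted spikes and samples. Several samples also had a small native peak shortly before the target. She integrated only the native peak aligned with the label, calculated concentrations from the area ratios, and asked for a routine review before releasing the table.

A labeled analogue undergoes essentially the same chemistry as the native compound, so a product formed during extraction should appear in both channels. That matters for 6'-OH-BDE 100, whose native and labeled forms both become a slightly earlier-eluting, unidentified OH-pentaBDE, especially with accelerated solvent extraction. For that compound, parent and product areas are added in each channel before taking the ratio.

Her target, however, is 6-OH-BDE 47, and its label comes through extraction as a single peak. The earlier native signal has no labeled partner and may be another isomer in the sediment. Adding it would inflate her result. Her integration is right, and the review follows the ordinary steps.

1. Confirm from the bench sheet the mass of label added, M in ng, and the dry sediment mass, W in g.
2. Find the labeled peak in each injection, allowing for retention shifts caused by the matrix.
3. Accept the native peak that coelutes with it and shows the confirmation transition. Leave neighboring peaks out.
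4. Divide that native area by the labeled area to obtain R, using the same rule for calibrants, blanks and samples.
5. Fit the calibrants to R = a × (native/labeled concentration ratio) + b, and check that the samples fall within the calibrated range.
6. Calculate C = [(R − b)/a] × M/W in ng/g.
7. Examine the blanks for contamination and the native matrix spikes for accuracy. List label and spike recoveries beside the concentrations, because a clean chromatogram does not prove that all losses were corrected.

Provided those routine quality checks pass, she can release the table as calculated, with no reintegration.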